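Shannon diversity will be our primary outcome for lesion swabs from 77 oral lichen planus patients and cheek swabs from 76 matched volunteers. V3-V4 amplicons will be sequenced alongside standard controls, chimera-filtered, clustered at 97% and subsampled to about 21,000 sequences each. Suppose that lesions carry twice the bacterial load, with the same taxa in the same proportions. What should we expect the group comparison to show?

Subsampling to about 21,000 sequences means that a swab with twice the bacteria is represented by the same number of reads as any other. The question is whether that number captures each community well enough for Shannon diversity to reflect its composition.

It does. An oral swab typically yields a few hundred clusters at 97% similarity, with most reads belonging to a few dozen. A taxon making up 0.1% of the community will contribute about 21 reads, and one at 0.01% about two. The still rarer taxa that we miss carry very little weight in the Shannon index, which generally levels off within a few thousand reads. With a few hundred taxa, the downward sampling bias is roughly 0.01 on an index that is typically around 3 to 4. At equal depth and identical proportions, even that small bias will be the same in both groups.

We therefore expect no difference in Shannon diversity between lesions and healthy cheeks beyond sampling variation. The index depends only on relative abundances, and doubling every taxon leaves those unchanged. We will report the group difference with its confidence interval, which should be centred near zero, and read it as similar within-sample diversity. This outcome does not measure bacterial load, so it would be fully consistent with lesions carrying twice as many organisms.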